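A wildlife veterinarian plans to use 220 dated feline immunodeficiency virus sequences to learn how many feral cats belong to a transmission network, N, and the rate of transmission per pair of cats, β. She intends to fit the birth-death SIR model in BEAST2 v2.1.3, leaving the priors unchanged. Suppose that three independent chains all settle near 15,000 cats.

**1. Does that agreement justify reporting 15,000?**

No. With idealized simulated epidemics, this configuration converges yet gives roughly five times the true N and, typically, a tenth of the true β. Its accuracy on real cat data isn't established, and labs report different outcomes. She should simulate several comparable dated alignments with known values and see how closely her setup recovers them.

**2. Why do the errors arise, and must she know before proceeding?**

Early growth depends on βN, so many hosts transmitting slowly resemble few transmitting quickly. That likely contributes, and the priors may too, but the direction of the errors is unexplained. Her choice doesn't depend on the cause, since it rests on which method better recovers simulated values.

**3. What should she do?**

She should use approximate Bayesian computation with a tree-shape kernel. At each chain step, she simulates ten trees, randomly prunes them to 220 tips, and averages their normalized subset-tree kernel scores against her rooted, time-scaled maximum-likelihood tree, with all trees ladderized and scaled by mean branch length. Higher-scoring parameters are favored. She then reports these N and β estimates with intervals, taking removal and sampling rates from BEAST2.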